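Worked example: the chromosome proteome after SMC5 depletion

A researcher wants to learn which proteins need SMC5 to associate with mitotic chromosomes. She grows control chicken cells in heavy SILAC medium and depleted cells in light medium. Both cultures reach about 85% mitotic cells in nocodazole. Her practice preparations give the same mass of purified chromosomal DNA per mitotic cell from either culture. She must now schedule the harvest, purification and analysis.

Combine equal numbers of heavy and light mitotic cells before lysis. From that moment, the populations share every transfer and gradient, so handling losses cancel in the ratios.

This practice depends on both kinds of chromosome surviving purification equally well. It can fail when a depletion weakens them, as condensin loss appears to do. About half of the mutant material may then be lost even in a shared tube, and histone normalization may not repair the ratios. Such samples must be purified separately and matched by DNA mass. Here, however, both cultures yield the same amount of DNA per mitotic cell. Recovery is comparable, and separate isolations would only add independent handling errors.

The standard procedure therefore applies.

1. Confirm that the heavy label is fully incorporated, and use the same depletion time and buffers as in the practice preparations.
2. Arrest both cultures and score them on the day of harvest. Aim for about 80% mitotic cells or more, because interphase nuclei contaminate chromosome fractions.
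3. Count the cells and mix the populations one to one.
4. Lyse the mixture, purify its chromosomes, digest the proteins and analyze the peptides by mass spectrometry.
5. Calculate R, the depleted/control ratio, for each protein. With these labels, R is light/heavy.
6. Verify that H2A, H2B, H3 and H4 all have ratios close to one. Remove the small remaining counting error by reporting log2(R_protein/R_H4).
7. Check that SMC5 has fallen, and look for a selective decrease in partners such as SMC6. Repeat with independent cultures, preferably with the labels exchanged, and confirm important changes by imaging intact cells.

A normalized value of zero indicates unchanged abundance relative to chromatin, while minus one indicates a halving. The decision to mix early belongs to this particular depletion, so compare pilot DNA yields again when moving to another target.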